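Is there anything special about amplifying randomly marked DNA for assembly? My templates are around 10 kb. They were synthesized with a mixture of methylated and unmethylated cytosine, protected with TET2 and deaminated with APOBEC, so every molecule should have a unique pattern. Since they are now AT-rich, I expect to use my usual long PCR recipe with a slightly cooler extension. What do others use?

The change that matters most is to replace half the dCTP in that PCR with 5-methyl-dCTP. Enzymatically converted templates this long can give little or nothing with normal nucleotides, yet amplify well when it is supplied again. Do not count on cooler extension to do the same job. Methylcytosine may stabilize the AT-rich duplex, but nobody has established the mechanism. It pairs like cytosine, so your patterns survive.

Start with both forms of dCTP at 100 µM each and the remaining three nucleotides at 200 µM each. Your polymerase must read through uracil and incorporate the modified base. Allow 10–15 minutes per extension at 65–68 °C, and be prepared to strengthen denaturation for the methylated product.

Support for this is narrow, and the size of the gain is unknown. Check it by running your usual recipe in parallel and looking for full-length bands over 15–30 cycles. If yield remains weak, adjust the methylated proportion first and the extension temperature second. No such need has been shown for short libraries or bisulfite-treated DNA.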